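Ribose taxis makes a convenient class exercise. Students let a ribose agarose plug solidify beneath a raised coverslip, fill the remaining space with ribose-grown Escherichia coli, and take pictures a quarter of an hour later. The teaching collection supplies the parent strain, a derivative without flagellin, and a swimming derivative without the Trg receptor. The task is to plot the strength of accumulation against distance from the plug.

Choose the swimming Trg mutant as the reference. Count cells in 10 µm bands outward from the gel boundary, normalize each strain to its distant plateau, and divide parent by mutant. Cells without flagellin can leave a vacant rim, so dividing by them overstates accumulation. The likely, though unproven, reason is that filling leaves undisturbed liquid around the plug, which swimmers enter within seconds and non-swimmers may not cross during the class. To check, look for the rim immediately after loading non-swimmers around a ribose-free plug.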